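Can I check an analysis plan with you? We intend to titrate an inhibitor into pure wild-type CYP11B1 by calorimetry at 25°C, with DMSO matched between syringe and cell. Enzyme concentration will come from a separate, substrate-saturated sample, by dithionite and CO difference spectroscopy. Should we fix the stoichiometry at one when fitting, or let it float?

Either fit rests on a count that requires more of the protein than your experiment does. Such counts leave out members that qualify in every other respect. Microbiologists see this with mutants that no longer need a supplied cell-wall ingredient: ordinary plates miss some, probably because their walls are too weak for colony growth.

Your inhibitor can bind ferric enzyme, whereas CO binds only after reduction. Dithionite reduces just part of CYP11B1, even with saturating substrate, so your concentration will be low. A floating stoichiometry would be inflated, perhaps suggesting a second site, while fixing it would distort the fit.

Correct the concentration first. Saturate a roughly 1 µM ferric aliquot with 400 µM 11-deoxycorticosterone, confirm a clean spin shift, and use ε393 = 96 mM⁻¹ cm⁻¹. Compare that with a CO measurement using 5 mM Cymal-5 instead of substrate, checking absolute spectra for complete loss of the 392 nm peak. Keep Cymal-5 out of the calorimeter, since it may bind like substrate. Then enter the verified concentration and let the stoichiometry float.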